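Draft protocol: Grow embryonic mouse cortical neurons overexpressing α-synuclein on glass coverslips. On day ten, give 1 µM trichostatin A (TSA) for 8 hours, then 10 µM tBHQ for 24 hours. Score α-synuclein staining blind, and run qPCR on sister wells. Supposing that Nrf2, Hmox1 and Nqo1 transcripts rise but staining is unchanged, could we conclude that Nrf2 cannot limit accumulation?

Comments: Failed de-repression is the obvious worry, but the rising transcripts would dispose of it. What remains is that the drug is being equated with its target. A drug's other actions also reach the endpoint, and an opposing one can conceal a real benefit. Here tBHQ stresses neurons independently of Nrf2, which may promote enough aggregation to mask any improvement. Your conclusion would be a false negative.

Indeed, tBHQ can induce these targets without reducing α-synuclein, whereas TSA with the gentler CDDO-TFEA does reduce it. Revise as follows.

1. Titrate CDDO-TFEA (5, 50, 250 nM) and tBHQ (1, 10, 50 µM) for 8 hours.
2. Measure Srxn1 in astrocytes for activation, and Jun in astrocyte-free neurons for stress. Score neuronal survival at 24–48 hours.
3. At matched Srxn1 induction, choose an effective dose causing neither Jun induction nor death. Expect nanomolar CDDO-TFEA to qualify.
4. Use it after TSA, including single-drug and Nrf2-knockout controls, in which staining should not fall.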